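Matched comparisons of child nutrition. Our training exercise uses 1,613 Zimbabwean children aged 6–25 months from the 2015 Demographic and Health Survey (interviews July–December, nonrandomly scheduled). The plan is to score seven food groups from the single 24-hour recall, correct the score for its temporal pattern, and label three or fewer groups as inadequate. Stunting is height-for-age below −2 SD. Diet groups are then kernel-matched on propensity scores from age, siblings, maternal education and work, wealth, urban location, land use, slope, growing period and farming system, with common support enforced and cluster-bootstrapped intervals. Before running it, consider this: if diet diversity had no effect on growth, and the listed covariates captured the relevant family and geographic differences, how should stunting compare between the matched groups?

Kernel matching compares each child in one diet group with a weighted average of children in the other who had a similar probability of an inadequate diet. Within common support, a well-specified propensity score balances the listed covariates, so any remaining stunting gap reflects diet, an omitted common cause or chance.

Interview timing might look like such a cause, since fieldwork was not randomly scheduled and diets change between July and December. To create a gap, however, it would have to predict both the corrected diet label and stunting after matching. The correction removes the average temporal pattern in diet, height-for-age accumulates over many months and responds little to the season of measurement, and the relevant differences between places visited early and late are, by assumption, covered by the covariates. A single recall will misclassify some children's usual diets, but that does not create an effect where none exists.

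Stunting should therefore be about equally common in the matched groups. The estimate may miss zero by a few percentage points through sampling error, and a 95% cluster-bootstrapped interval should usually include zero.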